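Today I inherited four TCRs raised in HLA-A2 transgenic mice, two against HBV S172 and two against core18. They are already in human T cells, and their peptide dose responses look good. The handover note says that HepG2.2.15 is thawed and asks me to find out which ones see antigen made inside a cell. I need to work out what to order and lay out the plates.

A cell can make envelope and still fail to activate a usable S172 TCR. If I plate only HepG2.2.15, I could lose both of mine while the core18 pair makes the assay look healthy.

So I need more antigen and a second background in the first experiment. I'll get HepG2-SML for its higher envelope level, and HLA-A2-expressing HeLa to transfect with full-length S or core. Parental HepG2 and mock-transfected HLA-A2 HeLa will expose nonspecific reactivity. I'll set ratios from 1:1 down to 1:50 by TCR-positive count and read the hepatoma plates at 72 hours. I want viability beside IFN-γ, since cytokine may be weak even when SML cells die.

With only two S172 receptors, my rule is simple. If one responds specifically, that target can judge the other. If neither does, I question the target and try stronger expression and other cells. Keepers go on to infected HLA-A2-positive HepaRG.

I shouldn't claim a mechanism, as little evidence separates antigen level and avidity from background. Titrating the S plasmid in HeLa would be my first check.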